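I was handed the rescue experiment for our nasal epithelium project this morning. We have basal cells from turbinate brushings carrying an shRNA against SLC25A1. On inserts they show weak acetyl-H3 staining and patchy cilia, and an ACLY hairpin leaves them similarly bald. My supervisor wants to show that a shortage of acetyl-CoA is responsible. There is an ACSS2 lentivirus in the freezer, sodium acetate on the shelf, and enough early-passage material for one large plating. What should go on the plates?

Using what we have would be quickest, but it assumes that any acetyl-CoA will do. In airway cells short of exported citrate, ACSS2 can lift the total while ACSS2 plus acetate pushes ciliation lower still. If that were my only rescue, I could end up rejecting a correct hypothesis.

So my main arm has to return citrate. Basal cells have hardly any SLC13A5 to take it up, which means ordering that construct today. I'll run it with and without citrate and check that the intracellular level climbs. I expect some of the cilia back, and only when citrate is supplied.

I also need hairpin-resistant SLC25A1, both wild type and transport-dead R282H, matched by immunoblot. If only the working carrier helps, I can point to transport.

The freezer virus can answer whether the source matters. I'll cross vector or ACSS2 with plain or acetate-supplemented medium, in both scrambled and knockdown cells. That makes eight conditions, analysed two-sided. First I must find out how much acetate our medium contains. If it is near 2 mM, the plain wells may be saturated already.

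Each arm needs two harvests. Around day 2 after airlift, I'll assay accessibility and H3K27 acetylation at the FOXJ1 promoter. Around day 21, I'll take ciliated area, FOXJ1 transcript and goblet counts, the last to see whether differentiation has stalled altogether. These readouts decide what I call a rescue.

If citrate helps and acetate fails, that and our ACLY phenotype support dependence on the citrate route. I couldn't claim to have proved separate pools, because lysates mix everything and excess ACSS2 might simply be bad for the cells. The scrambled wells will help me check that. I'll have to measure the size of any worsening here, and keep the conclusion to our system, since acetate does restore histone acetylation in some other cells lacking ACLY.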